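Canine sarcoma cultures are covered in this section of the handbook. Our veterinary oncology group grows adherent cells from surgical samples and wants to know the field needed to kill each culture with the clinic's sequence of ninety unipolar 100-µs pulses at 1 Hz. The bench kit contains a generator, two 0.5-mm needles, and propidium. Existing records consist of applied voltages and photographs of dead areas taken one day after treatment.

Collect new images using the steps below. The electrode choice and staining time matter most, and a neat outline in an old photograph does not show that either was suitable.

1. **Replace the cathode with a 1.2-mm rod.** Mount it 2.2 mm from the 0.5-mm anode, between centers. At the clinic's pulse length, a thin cathode can become insulated by bubbles, which reroute current unpredictably around both electrodes. Widening it lowers its surface field.
2. **Look for gas during the strongest train.** Support for these dimensions and the roughly 100-µs cutoff is only qualitative. Redo any exposure that bubbles after correcting the setup.
3. **Compute the field at 1 V.** Include the real electrodes, well, and medium depth, and read it about 5 µm up, at cell level.
4. **Treat in medium with 25 mM HEPES.** Buffering limits pH shifts. Set the voltage so that killing extends 0.3–1 mm from the electrode.
5. **Add propidium after 2–4 hours.** Within minutes, recoverable cells still take up dye. After a day, shedding and repopulation can contract the lesion, and a radius 20% too small makes the threshold about 25% too high.
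6. **Confirm the timing for each new culture.** Some cells die slowly, so stain separate wells at intervals up to 24 hours and select the largest lesion after resealing.
7. **Measure at the anode.** Record the distance r from its center to the boundary, at 90 degrees to the line between electrodes. Peeling makes the cathode side unreliable.
8. **Calculate threshold = V × e(r).** Here V is the delivered voltage and e(r) is the computed field per volt. Record pulse length, count, and rate, because the value is specific to them.
9. **Verify the assay locally, because other groups have had mixed outcomes.** Changing the voltage should shift the boundary and preserve the threshold. Use a thermochromic sheet beneath the tips to detect heating. Validate in tissue before applying the value to tumors.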